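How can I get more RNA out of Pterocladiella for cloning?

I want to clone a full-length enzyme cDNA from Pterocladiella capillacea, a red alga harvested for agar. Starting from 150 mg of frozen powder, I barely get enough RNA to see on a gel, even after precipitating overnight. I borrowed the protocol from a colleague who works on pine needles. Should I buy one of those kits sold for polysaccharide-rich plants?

Try an ordinary plant RNA kit with guanidine lysis and a silica column first. Your borrowed protocol is probably CTAB/lithium chloride, which suits phenolic-rich brown seaweeds. Agar producers have fewer interfering compounds, and slow handling and precipitation waste their RNA. Their polysaccharide is no reason to buy a specialist kit. Vortex the powder into lysis buffer while frozen, spin out debris, add ethanol, bind, wash and elute. Expect roughly fourfold more RNA or better, generally less degraded. Few species have been checked, so run triplicates and look for 28S/18S of at least 1.0.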